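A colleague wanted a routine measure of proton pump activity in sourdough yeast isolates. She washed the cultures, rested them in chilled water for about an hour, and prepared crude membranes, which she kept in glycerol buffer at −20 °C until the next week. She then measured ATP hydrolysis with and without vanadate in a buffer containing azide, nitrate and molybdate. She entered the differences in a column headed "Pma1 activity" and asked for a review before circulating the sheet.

That heading is not yet justified. Resting in water starves the cells, cutting Pma1 activity by perhaps 80%, and frozen storage can remove half of the remainder even in glycerol. Her column could consist entirely of oligomycin-sensitive ATPases that vanadate also blocks. The three inhibitors in her buffer do not exclude them.

She should repeat the preparation from unstarved cells and assay it that day, running the stored samples alongside. Each sample needs replicate wells with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Pma1 is then (total − rate with vanadate) − (total − rate with oligomycin), unless an isolate has an oligomycin-resistant transporter. Any corrected value lost in replicate scatter should be labeled undetectable, which does not prove that the pump is completely inactive.

The size of these losses is known only for a narrow range of strains and conditions. Before making storage part of her routine, she should measure one sourdough preparation both fresh and after a week in her freezer.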